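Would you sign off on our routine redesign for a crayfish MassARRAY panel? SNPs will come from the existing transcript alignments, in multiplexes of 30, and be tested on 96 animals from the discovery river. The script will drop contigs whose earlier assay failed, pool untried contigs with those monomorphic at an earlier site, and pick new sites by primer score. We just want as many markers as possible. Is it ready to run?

Your filter rejects a source when its test gives no answer, yet forgives it when the answer shows it was wrong. That is usually backwards, because only a completed test can expose bad evidence shared with other predictions.

A monomorphic site probably points to misleading reads spanning other candidates, while a failure probably concerns one primer site. Your script may thus discard sound contigs and keep doubtful ones.

Change it first. In fish EST panels, monomorphism carries over strongly and failure very little, so failed contigs match untried ones and yield about half as much again as monomorphic ones. I suspect the same here, though dense polymorphism could make failures more persistent. Pool failed and untried contigs, exclude the old primer sites, and put monomorphic contigs last. Then check assay success and polymorphism by category in the first multiplexes before ordering more.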